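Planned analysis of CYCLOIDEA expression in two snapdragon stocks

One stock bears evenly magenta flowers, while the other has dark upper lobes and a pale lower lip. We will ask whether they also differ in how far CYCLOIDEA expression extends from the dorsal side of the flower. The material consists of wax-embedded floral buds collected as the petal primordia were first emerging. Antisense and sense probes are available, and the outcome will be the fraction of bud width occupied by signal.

We will use standard in situ processing and image the slides after development. Sections need photographing in wax when they carry a colour pattern to be compared with expression, since snapdragon pigments can last through embedding and then vanish during dewaxing and later steps. These buds were collected long before petals become pigmented. They contain no petal pattern to record, and the measurement depends on anatomy that survives processing.

1. We will cut serial transverse sections, recording the positions of the bract and inflorescence stem to establish the dorsal side. Buds will be matched between stocks by organ development.

2. Sections will be mounted and dried, with both stocks represented in every batch. Neighbouring sections will be reserved for the sense control.

3. Slides will go directly through dewaxing, rehydration, pretreatment, hybridization, washing and detection. Probe concentration and development time will be equal for both stocks, because longer development can make a domain look wider.

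4. Finished slides will be photographed in brightfield at constant settings, with a scale bar. Torn or oblique sections will be excluded, and batches with appreciable sense signal will be repeated.

5. A scorer unaware of stock identity will measure the expression domain along the dorsoventral axis and divide its length by the bud's width along that axis. The same signal threshold and comparable section depths will be used throughout.

6. Values will be averaged within each bud and then within each plant. We will report the difference between stocks with a confidence interval, treating plants as the replicates. A subset will be scored again to assess how reliably the edge is placed.

The result will describe early expression relative to bud anatomy. Establishing whether any difference causes the adult colour pattern would require separate genetic work.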